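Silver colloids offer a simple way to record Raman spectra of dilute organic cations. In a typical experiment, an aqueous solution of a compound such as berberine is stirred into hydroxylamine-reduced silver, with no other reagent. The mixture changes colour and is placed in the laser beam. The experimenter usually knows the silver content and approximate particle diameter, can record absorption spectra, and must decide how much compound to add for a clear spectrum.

It is tempting to saturate the surface, but here the analyte also builds the aggregates that enhance its signal. Berberine is undetectable at 0.1 µM, strongest near 1 µM and several times weaker at 10-100 µM. Too little probably fails to neutralise the particles, and an excess may reverse their charge, although this explanation is unconfirmed.

The monolayer estimate, c = Nπd²/a, uses molar particle concentration N, diameter d and molecular footprint a. Uncertainty in N alone spreads the answer across the whole peak, so the concentration must be found experimentally.

For berberine, add one volume of 20 µM stock to nineteen of colloid and measure at once. For other compounds or colloids, scan 0.1 to 100 µM in decades, then refine around the largest area of one resolved band, comparing mixtures of equal age. Use the strength of the aggregate extinction band near 700 nm as a guide, since its mere presence does not exclude overdosing. The 1 µM value applies to one recipe in water, and salt or coatings may shift or remove the peak.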